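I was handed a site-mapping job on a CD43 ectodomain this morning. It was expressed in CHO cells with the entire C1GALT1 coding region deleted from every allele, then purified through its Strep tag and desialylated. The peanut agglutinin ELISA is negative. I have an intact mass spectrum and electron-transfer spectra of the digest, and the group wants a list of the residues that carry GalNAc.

My instinct is to search for Tn, a single GalNAc. Could anything in these cells have extended it to core 1?

That would be a concern in a COSMC knockout. Losing the chaperone leaves the synthase gene intact, and mass spectrometry can find a little core 1 even when peanut agglutinin sees none. Reports on this vary, so anyone with such cells should check by adding Hex1HexNAc1 to the search.

This line, though, has lost every copy of C1GALT1 itself. There is no synthase to fold, with or without help, so the ordinary Tn search is right.

I'll set HexNAc (+203.0794 Da) as variable on serine and threonine and allow enough copies to fill every site, because CD43 is densely glycosylated. The sample was desialylated, so I don't need sialylated forms. I'll place each GalNAc from the electron-transfer fragments and mark a site ambiguous wherever they can't distinguish neighboring residues. After my routine product check, confirming that the intact masses fit a HexNAc ladder, I'll send the list.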